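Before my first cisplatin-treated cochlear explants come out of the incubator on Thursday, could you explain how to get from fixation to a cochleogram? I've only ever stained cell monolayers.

Treat each explant as a small whole mount: stain the hair cells, image the full length, and plot survival against position. The main differences from monolayers are longer incubations and gentler handling.

Leave the explants on their coverslips or membranes. Rinse with PBS, collecting the medium as cytotoxic waste, and fix in 4% paraformaldehyde for 20 to 30 minutes at room temperature. Neonatal tissue needs no decalcification. Wash three times, pipetting against the well wall and never letting the tissue dry. You can pause here for several days in PBS at 4°C.

Block for an hour in PBS with 5% normal serum from your secondary's host and 0.3% Triton X-100. Incubate overnight at 4°C with rabbit anti-myosin VIIa, typically 1:200 to 1:500 in blocking buffer. After three 10 minute washes, add fluorescent secondary at 1:500, phalloidin and DAPI for two hours in the dark. Wash again and mount in antifade, hair cells facing the imaging coverslip, with a thin spacer to prevent crushing.

Collect tiled confocal stacks at 20x for a map and 40x for counting, with steps of about 1 µm from bundles to nuclei. Widefield can work if the explants are very flat. Check a control first, where you should see one inner and three outer hair cell rows.

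In Fiji, stitch the tiles, trace a segmented line along the inner hair cells from the apex, and divide it into 5% or 10% lengths. Blind to treatment, count myosin-positive cells with intact nuclei, keeping inner and outer cells separate. Check in individual planes that each bundle has a body beneath it, since cisplatin can leave a few bundles without one in neonatal explants. Score those as lost, and tally bodies without bundles separately from intact cells. Plot cells per 100 µm, or percentage loss relative to matching control regions, against percentage distance from the apex. That is your cochleogram. If the explants are incomplete, count 200 µm samples from each available turn instead.

Before fixing, photograph each explant and note which end is basal. Record dissection tears too, so you can exclude them rather than score them as drug damage.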